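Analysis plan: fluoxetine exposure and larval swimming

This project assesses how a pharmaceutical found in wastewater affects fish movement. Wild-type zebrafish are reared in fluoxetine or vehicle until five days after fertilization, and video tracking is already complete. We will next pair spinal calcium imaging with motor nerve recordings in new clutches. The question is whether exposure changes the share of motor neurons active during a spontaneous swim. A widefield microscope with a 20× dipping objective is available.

The outcome is meaningful only if the labeled cells are predominantly motor neurons with working axons. We will therefore load them through intact muscle, removing nothing but skin. Dye is believed to enter peripheral motor axons, so deeper dissection could interrupt both uptake and recording, and an exposed cord could add interneurons to the denominator. Brief loading could leave cells too dim to count. These risks are reasoned rather than measured.

1. We will dissolve Calcium Green-1 AM (50 µg) in 20 µL of Pluronic F-127:DMSO (1:4). A 1:50 dilution in Ringer's solution gives about 40 µM.
2. Larvae anesthetized in 0.02% tricaine will be skinned bilaterally at midbody. Preparations with torn muscle will be excluded.
3. Each will receive one full hour in dye, shielded from light, followed by thorough washing.
4. After paralysis with 0.1 mM α-bungarotoxin and anesthetic washout, somata will be imaged at about 20 Hz. An electrode at an intermyotomal cleft will identify swims.
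5. Background-corrected traces will be converted to ΔF/F = (F − F0)/F0, with F0 averaged over ten resting frames. A starting activity threshold of 10% will be checked against fluctuations between swims.
6. We will divide active cells by labeled cells for each episode, average within each larva, and compare groups with larvae as replicates. Silent cells will remain in the count, since around a third may normally sit out an episode, with wide variation.

We anticipate labeling most local motor neurons, with about one dyed cell in twenty off target and little sensory uptake. The supporting evidence is limited and assumes that Calcium Green distributes like Rhod-2. We will therefore load Rhod-2 AM identically into exposed and control larvae with GFP-marked motor neurons, reporting the fraction of GFP cells dyed and the fraction of dyed cells without GFP. Rhod-2 is distinguishable from GFP but responds too weakly here for activity measurements. Conclusions will concern the population, since individual identities remain uncertain.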